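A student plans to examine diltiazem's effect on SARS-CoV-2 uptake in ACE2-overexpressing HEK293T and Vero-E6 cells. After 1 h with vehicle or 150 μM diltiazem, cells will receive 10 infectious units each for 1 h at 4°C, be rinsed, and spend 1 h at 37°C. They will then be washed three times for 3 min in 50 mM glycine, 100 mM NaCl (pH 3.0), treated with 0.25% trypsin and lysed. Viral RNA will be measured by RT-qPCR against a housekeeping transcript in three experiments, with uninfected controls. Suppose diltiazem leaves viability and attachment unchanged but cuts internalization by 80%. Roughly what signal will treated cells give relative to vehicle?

The cold incubation allows attachment while largely preventing entry, so both groups begin warming with the same amount of bound virus. After an hour at 37°C, treated cells contain one fifth as much as vehicle cells. The question is whether the RNA measurement preserves that ratio.

The main risk is virus remaining on the surface, which RT-qPCR would count as internalized and uninfected controls would not reveal. As an illustration, if vehicle cells internalize 50 of every 100 bound particles, treated cells internalize 10. Removing 99% of the remaining surface virus gives signals of 50.5 and 10.9, a ratio of 22%. Removing 95% gives 52.5 and 14.5, or 28%. About a quarter of the surface virus would have to survive stripping to push the ratio to 50%, although less would suffice if uptake were poor. Here, three acid washes disrupt receptor binding, and trypsin then cleaves exposed spike and cell surface proteins. With two complementary treatments, and the trypsin supernatant discarded as usual, a residue that large is unlikely.

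Replication could also distort the comparison if new RNA overwhelmed the incoming genomes. One hour of warming falls within the eclipse period, however, before substantial RNA amplification, so the signal should mainly reflect uptake.

Treated cells should therefore give roughly 20% of the normalized vehicle signal, perhaps slightly more because of residual surface virus. That is about a fivefold reduction, or a normalized delay of around 2.3 cycles, in either cell line. A sample kept at 4°C and then stripped would quantify the small background, but the expected reading stands.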